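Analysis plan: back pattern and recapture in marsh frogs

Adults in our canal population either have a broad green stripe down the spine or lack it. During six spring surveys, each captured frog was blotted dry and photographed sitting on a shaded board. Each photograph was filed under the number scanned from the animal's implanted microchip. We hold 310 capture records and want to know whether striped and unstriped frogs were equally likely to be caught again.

The existing photographs will be used as they are. Dry, seated portraits cause trouble when software must recognise individuals from fine markings, because skin shadows supply false features and folded legs hide real ones. That task calls for holding the frog underwater with its legs drawn back. Here, identity comes from the microchip. The picture only has to show a broad stripe, which is plainly visible on a sitting animal.

We will build capture histories from the chip numbers. Two observers, unaware of those histories, will independently score each frog as striped or unstriped and then resolve any disagreements. Frogs first caught on the final survey will be excluded because they had no chance of recapture.

We will fit a logistic regression with recapture at least once as the response, and stripe, sex and first survey as predictors. The stripe effect will be reported as an odds ratio with a 95% confidence interval. It will be interpreted as a difference in recapture, which may reflect survival, movement or ease of detection.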